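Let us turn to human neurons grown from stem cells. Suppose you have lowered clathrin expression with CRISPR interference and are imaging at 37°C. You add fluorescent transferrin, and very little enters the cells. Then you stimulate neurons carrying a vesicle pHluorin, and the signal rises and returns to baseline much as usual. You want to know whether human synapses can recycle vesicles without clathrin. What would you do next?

You would measure how much clathrin is left. It is tempting to let transferrin answer that, but it only tells you that there is too little for transferrin uptake. Synapses can manage on less. In mouse hippocampal neurons, retrieval is almost intact with a quarter remaining, when uptake has mostly failed. Halve that remainder and retrieval slows severalfold. Warming the bath does not spare it.

So follow your cells until nine tenths or more of the protein has gone, looking every day after about seven tenths. Stain for clathrin, subtract background, and divide the signal in targeted cells by that in untargeted neighbors. That is your horizontal axis. On the vertical axis, put transferrin uptake and the initial decay slope of peak-normalized pHluorin traces, each relative to control.

If retrieval drops, confirm that restoring clathrin rescues it. If it never drops, claim tolerance only down to your lowest measured level. Different laboratories have reached different answers here, so test those mouse thresholds in your human cells before relying on them.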